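Cells loaded with the heart drug dobutamine release it through the transporter OCT1. A second substrate, sumatriptan, added outside ought to hasten that release, but can slow it instead. Possibly the newcomer builds up inside the cell and occupies the transporter's inner face.

An RNA-copying enzyme can be hindered by an addition too. A poorly seated primer, the short strand that it extends, works weakly with some nucleotides but fails when another is supplied. That nucleotide probably takes the primer's place in the active site. Both additions are meant to drive a process, and both appear to claim something on which it depends.

**Worked case: an analytical standard**

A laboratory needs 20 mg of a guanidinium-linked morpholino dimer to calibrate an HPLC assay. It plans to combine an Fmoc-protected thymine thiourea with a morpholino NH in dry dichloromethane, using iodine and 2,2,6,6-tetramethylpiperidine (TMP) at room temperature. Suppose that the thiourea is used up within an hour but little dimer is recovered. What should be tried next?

The ingredient added to drive this reaction is the base, so ask what else it can take. Iodine and base produce a carbodiimide, which corresponds to the transporter face or active site. The morpholino is its intended user, and TMP, also a secondary amine, is the rival. Unlike a passing occupant of a binding site, TMP keeps what it captures, so longer stirring will not recover the dimer.

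TMP's four methyl groups do not prevent this attack, and its adducts are the major side products of such couplings. Look for them at a neutral mass of thiourea + 107.16 Da, then repeat the reaction with N-ethylmorpholine as the base. Being tertiary, it cannot form a stable guanidine, and a large excess improves the yield while Fmoc stays on. Try about 5, 10 and 20 equivalents in small runs, adding the thiourea last, and prepare the standard at the loading where yield levels off.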